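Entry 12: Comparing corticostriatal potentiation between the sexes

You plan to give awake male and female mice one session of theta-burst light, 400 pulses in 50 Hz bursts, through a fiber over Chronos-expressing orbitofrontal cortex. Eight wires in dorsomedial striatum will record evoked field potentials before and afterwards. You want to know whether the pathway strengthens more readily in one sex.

A quick reading could report that neither sex has a plastic pathway, when the stimulation simply did little. In awake mice, this slice-derived pattern leaves the response close to control levels, as does 15 minutes at 5 Hz. Small effects remain possible, and the cause is unresolved. Findings vary by lab, however, and theta-burst with 100 Hz bursts at thalamic terminals does potentiate cingulate responses in awake mice.

Pilot your protocol first. Record 30 minutes of test responses at 0.2 Hz on each side of induction. Average the wires within each mouse, then calculate a confidence interval across mice for the difference in change from time-matched controls given test pulses alone.

If the interval is wide, add mice. If the groups clearly match, confirm that responses can move. Try cocaine (20 mg/kg, intraperitoneal) for enhancement, or two five-minute 60 Hz blocks separated by 14 minutes for depression, which may or may not be synaptic. Then vary dose, pattern or site, though none is a proven rescue. Begin comparing the sexes once you have a clear, lasting increase.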